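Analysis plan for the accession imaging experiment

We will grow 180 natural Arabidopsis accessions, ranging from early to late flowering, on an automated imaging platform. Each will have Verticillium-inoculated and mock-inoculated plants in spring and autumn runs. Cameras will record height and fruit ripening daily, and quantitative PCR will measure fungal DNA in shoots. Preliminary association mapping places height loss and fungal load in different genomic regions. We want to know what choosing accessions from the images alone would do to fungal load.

Separate loci do not justify predicting independence, because both traits may follow development time. If slow accessions are more stunted and less colonised, choosing the best-looking plants will favour fungal spread. We will estimate that indirect path before making any selection.

1. Define D as days to first fruit maturity in mock plants. Infection can accelerate slow genotypes more, which makes inoculated dates unsuitable.

2. Define H as mean inoculated height divided by mean mock height, to allow for inherited stature.

3. Define C as fungal DNA relative to plant DNA at each accession's first fruit maturity. Shoot invasion begins around flowering, so a single harvest date would compare unlike stages. Plate shoot tips as well if loads approach the detection limit.

4. Calculate r(H,D) × r(C,D). This is our central prediction, the correlation expected from development alone. Two moderately negative terms give roughly +0.3, meaning that less stunted accessions tend to hold more fungus.

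5. Compare the prediction with the observed r(H,C), and calculate the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)]. Bootstrap accessions for an interval. A value near zero is consistent with a developmental explanation but does not establish causation.

6. Analyse the seasons separately and compare shared reference lines, since stunting ranks may reverse while colonisation ranks hold.

7. Map H, C and D separately, accounting for relatedness. Overlap may reflect linkage or pleiotropy. If H gives no reproducible loci, map inoculated height without genetic dwarfs and confirm that those loci are absent in controls. Select on height and fungal load as separate criteria.

Evidence for the expected direction is limited and rests on fungal outgrowth, so relationships based on DNA may be weaker. Our own two developmental correlations will determine the forecast, and we will not extend it to Brassica crops, where worse symptoms can accompany greater colonisation.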